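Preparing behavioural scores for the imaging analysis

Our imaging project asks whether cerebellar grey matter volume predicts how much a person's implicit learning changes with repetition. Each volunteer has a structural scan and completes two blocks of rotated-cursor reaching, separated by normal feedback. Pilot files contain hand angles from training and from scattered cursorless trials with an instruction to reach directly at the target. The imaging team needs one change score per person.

Most people would subtract early cursorless reaches in block one from those in block two. However, that score is approximately implicit change + λ × aiming change, where λ is the fraction of strategy people fail to drop. Aiming surges early in relearning, so an anatomical correlation could reflect strategy recall.

1. Collect new sessions with an aim report before every reach in both blocks. Volunteers always try to hit the target, which removes the switching.
2. Calculate hand angle minus reported aim, and take the block difference in preset windows, such as cycles 3–7 and the last ten. This separates recalibration from aiming.
3. Finish each block with ten no-feedback cycles aimed at the target as a cross-check. Equalise preceding pauses, since about a quarter of adaptation fades within a minute.
4. Make washout at least as long as training, because leftover adaptation inflates scores.
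5. Include a first-exposure control with matched normal-feedback practice. Washout feedback suppresses adaptation, so negative scores need not reflect repetition itself.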